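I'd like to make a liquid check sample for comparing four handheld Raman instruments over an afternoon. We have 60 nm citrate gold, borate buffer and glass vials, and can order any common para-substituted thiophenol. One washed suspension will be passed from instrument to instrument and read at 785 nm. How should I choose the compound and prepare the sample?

Your sample has to stay uniform for hours, yet the molecule that gives it a signal also strips away its stabilizer. When particles are kept apart only by charge, weakening that charge lets them cluster and sink. As your thiol replaces citrate, clustering could first brighten the signal and settling then dim it, and you would attribute both changes to the instruments.

Polar substituents might seem protective, but the useful predictor here is the Hammett constant. Electron-withdrawing groups retain negative charge, probably by favouring binding as thiolate, while methoxy, hydroxy and amino cause aggregation. Shortlist nitro (σp 0.78), cyano (0.66) and trifluoromethyl (0.54), then choose a band that all four instruments cover. Nitro's is at 1336 cm⁻¹ and cyano's at 2225 cm⁻¹.

On the day, buffer 1 mL of colloid (2.6 × 10¹⁰ particles) to 2 mM borate, pH 8.5. Add 2 µL of 2 mM reporter in acetonitrile, vortex, and rotate for five minutes. Spin for ten minutes at about 5,500 rpm, depending on your rotor, and resuspend in 1 mL of the buffer. Use it if it stays red and absorbs near 539 nm as strongly as uncoated gold handled alongside.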